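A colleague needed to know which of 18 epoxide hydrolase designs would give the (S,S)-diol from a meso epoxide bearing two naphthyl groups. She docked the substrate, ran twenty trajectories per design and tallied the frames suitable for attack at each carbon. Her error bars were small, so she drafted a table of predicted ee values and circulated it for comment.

The error bars show that the tallies converged, but even the signs in this table remain unestablished. Naphthyl groups are bulky and can conjugate with the carbon being attacked. Both effects develop as the bond forms, a stage that ordinary dynamics never visits. With aryl epoxides, tallies can be off by around 10 kJ/mol either way, enough to invert a 90% ee.

She should keep all 18 designs in play and compare transition-state energies in density functional cluster models. Each needs roughly 300–350 atoms, so that the residues touching the rings are included alongside the substrate, water and catalytic groups. Cut bonds get hydrogen caps, and selected boundary atoms stay fixed.

Trying several substrate orientations, she should optimize the reactant and both transition states at B3LYP-D3(BJ)/6-31G(d,p), then add that level's zero-point and SMD (ε = 4) corrections to 6-311+G(2d,2p) energies. The excess of (S,S)-diol is about tanh[(E_RR − E_SS)/2RT].

Because this procedure is only lightly tested, characterized enzymes of each preference should go first. Her revised table should emphasize direction over exact percentages.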